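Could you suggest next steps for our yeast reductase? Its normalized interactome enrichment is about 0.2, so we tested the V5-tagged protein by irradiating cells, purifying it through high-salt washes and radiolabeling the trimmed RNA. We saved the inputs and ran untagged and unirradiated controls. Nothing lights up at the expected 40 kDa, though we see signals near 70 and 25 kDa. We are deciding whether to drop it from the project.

Keep it for now, since either signal could be a rare form of the reductase.

1. Blot that membrane for V5, including long exposures. Look for matches to both signals, requiring UV-dependent label and a clean untagged lane.

2. Normalize each band's background-subtracted counts to its own unsaturated V5 signal.

3. Exclude cleavage during handling before reporting a subpopulation, especially at 25 kDa. Compare fresh and incubated lysates, with and without protease inhibitors. Unirradiated samples can degrade too, so presence there is insufficient.

4. Leave binding at 40 kDa open, because its RNA might resist labeling.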